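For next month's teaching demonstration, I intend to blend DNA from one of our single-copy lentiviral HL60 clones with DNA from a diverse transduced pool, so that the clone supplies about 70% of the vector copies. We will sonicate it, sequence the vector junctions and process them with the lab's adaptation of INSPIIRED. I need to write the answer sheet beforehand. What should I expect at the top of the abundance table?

I can't promise 70%. Most HL60 sites pass the 95% BLAT identity cutoff, so my clone will probably come first, but its corrected shear-length share could be nearer half. Large clones probably run out of distinct fragment lengths. Occasionally the outcome is much worse: a real site's reads score below the cutoff, the clone almost vanishes, and the sample looks polyclonal. Flanking DNA that differs from the reference could do that, as could untrimmed bases or read errors.

I need a rehearsal.

1. I will mix this clone into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng per library. Success will vouch for this site, without guaranteeing others.

2. I will refilter the same alignments at 95%, 80% and no cutoff, and inspect any site that jumps. Dropping the cutoff restores a site lost to it, but only partly in mixtures, and it costs noise and run time.

3. I will compare pipelines even if nothing moves, since INSPIIRED can largely miss a site at every setting.

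4. If the site is being lost, I will use IS-Seq with its mapping-quality threshold at 0. That means BWA alignment, an exact match of the first three genomic bases, an optional 60 bp minimum match and merging within 7 bp. The improvement belongs to the whole package, so I will copy its libraries too.

5. I will calculate the site's count divided by the total over all sites, separately for shear lengths, raw reads and linker unique molecular identifiers (UMIs). A shear-length share far below the read share suggests saturation or PCR bias, and my mixtures will show which is closer.

For the large clone I will use UMIs, or reads if necessary, although uneven PCR can bias those. Once the site is recovered properly, my answer sheet will say to expect roughly 60–70% by UMIs.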